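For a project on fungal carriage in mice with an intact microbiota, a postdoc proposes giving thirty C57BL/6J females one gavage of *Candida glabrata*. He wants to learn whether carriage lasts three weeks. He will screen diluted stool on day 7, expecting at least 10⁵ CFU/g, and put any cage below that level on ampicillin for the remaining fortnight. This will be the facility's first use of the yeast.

The day 7 threshold should go. Successful colonization without drugs can mean only about 10³ CFU/g in the cecum at three weeks, so this rule could reject a working model and then sacrifice the microbiota to rescue it.

Thirty mice are also too many for a first attempt. Experience is mixed across facilities, and untreated animals in some eliminate the yeast within a week or two. He should test a few cages first, with standard chow, drug-free water and 10⁸ viable wild-type cells per mouse, plus a separate saline cage.

Each animal's stool should be weighed and cultured on chromogenic agar about twice weekly, followed by its cecum on day 21. Undiluted plates are essential, and he should aim for a detection limit of 200 CFU/g or lower. Disappearance under those conditions would be true clearance. Ampicillin would then be the first remedy to try, but at the cost of his intact-microbiota question.

I recommend approving the pilot alone, with success defined as stable carriage in most mice through day 21 and no yeast in controls.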